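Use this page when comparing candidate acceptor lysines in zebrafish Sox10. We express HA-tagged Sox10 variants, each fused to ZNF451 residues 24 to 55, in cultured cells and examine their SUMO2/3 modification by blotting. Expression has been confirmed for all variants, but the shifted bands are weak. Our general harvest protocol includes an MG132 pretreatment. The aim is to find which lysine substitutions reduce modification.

A rushed blot could make a variant look unmodified when MG132 has merely pushed its signal below detection.

1. **Skip the pretreatment.** It can suppress this module's activity, probably by exhausting free SUMO2/3.
2. **Build the inactive control with both SUMO-interacting motifs mutated,** because one surviving motif can sustain activity in cells.
3. Allow 24 to 48 hours of expression, including unfused Sox10 and noncleavable Sox10-SUMO2 as references.
4. Verify band identity in a spare well with ML792 (5 µM, four hours), which should eliminate conjugates.
5. Protect conjugates by lysing cold with 20 mM N-ethylmaleimide, then enrich them by HA immunoprecipitation.
6. Divide SUMO2/3 signal by HA signal to correct for recovery, and normalize to the linear standard. Multiple SUMOs exaggerate this estimated fraction.
7. Check MG132 against vehicle once, with and without cycloheximide, because the evidence is narrow and labs report differing effects. Track the ratio, total fusion and free SUMO2/3, and restore the pretreatment only if the signal improves.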